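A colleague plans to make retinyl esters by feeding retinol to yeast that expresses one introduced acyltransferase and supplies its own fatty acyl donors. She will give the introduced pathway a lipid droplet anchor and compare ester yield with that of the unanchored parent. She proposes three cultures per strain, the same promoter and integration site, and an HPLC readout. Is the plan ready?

The design answers her question. Additional comparison strains become necessary when two or more pathway enzymes are anchored at once, because the combination may outperform the parent while falling well short of the best single fusion. This can happen with prodeoxyviolacein in yeast, although labs report mixed outcomes across pathways, so anyone combining anchors should check against that fusion.

Here the acyltransferase is the only enzyme being introduced. Her fully anchored strain is therefore already a single fusion, and the parent expressing the unanchored enzyme is exactly the control she needs. Sharing a promoter and integration site keeps the comparison fair.

The ordinary construction checks apply. She should retain the anchor's hinge, fuse at an end the enzyme tolerates, confirm droplet localization under the microscope and assess orientation by proteinase K protection. Both strains should receive the same retinol feed and be harvested together.

She should run the experiment as proposed and keep whichever strain yields more ester.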